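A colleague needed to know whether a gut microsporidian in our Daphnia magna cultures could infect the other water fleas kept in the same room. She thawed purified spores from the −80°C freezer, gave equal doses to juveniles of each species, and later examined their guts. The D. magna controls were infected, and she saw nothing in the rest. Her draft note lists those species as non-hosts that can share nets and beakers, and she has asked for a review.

Issued now, the note could label a weakly susceptible species a non-host and let the parasite spread through the room. Frozen spores can lose the ability to infect a marginal host while still infecting a permissive one. Her control therefore shows only that the stock remains good enough for D. magna.

She should repeat every negative with spores that have never been frozen. That means having juveniles ready, purifying spores from live infected animals, and counting and dispensing them that day. All species should receive equal doses from the same preparation, with at least two clones each, an additional higher dose, and both D. magna and spore-free controls. Negatives deserve a second, later examination.

A species infected only in the repeat is weakly susceptible. For the others, the note should read "no infection detected under these conditions."

The evidence for this storage effect is slight and comes from nematodes, so the repeat is a precaution. She can check it by testing one preparation before and after freezing on the least susceptible host it infects.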